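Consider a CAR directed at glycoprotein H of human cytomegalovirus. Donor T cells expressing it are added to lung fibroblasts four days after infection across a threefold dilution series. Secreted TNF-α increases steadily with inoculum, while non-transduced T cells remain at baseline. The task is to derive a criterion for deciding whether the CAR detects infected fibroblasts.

Taking an upward slope as the criterion could pass a CAR that never detects fibroblasts. Glycoprotein H occurs on cells and released particles, so for a small dose increase,

ΔTNF ≈ a × Δ(cell antigen) + b × Δ(virion antigen),

where a and b are local sensitivities. Both increments are positive, so TNF can rise with a = 0.

Removing fibroblasts eliminates the first term. Hence, titrate purified virions onto T cells alone. Secretion absent from irrelevant CAR and non-transduced controls demonstrates particle sensing. This leaves a undetermined, so establish fibroblast detection separately through surface staining plus specific lysis.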